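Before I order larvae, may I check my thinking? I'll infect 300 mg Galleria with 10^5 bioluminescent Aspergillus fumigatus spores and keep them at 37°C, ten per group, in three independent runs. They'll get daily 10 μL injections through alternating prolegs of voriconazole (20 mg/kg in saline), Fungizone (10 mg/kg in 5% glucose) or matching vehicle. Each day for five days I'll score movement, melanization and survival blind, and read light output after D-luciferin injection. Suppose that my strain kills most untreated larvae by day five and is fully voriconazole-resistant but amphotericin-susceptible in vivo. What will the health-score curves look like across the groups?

The main thing that could upset your prediction is the treatment itself making larvae ill. Each Fungizone dose delivers 3 μg of amphotericin B and roughly 2.5 μg of deoxycholate, while each voriconazole dose is 6 μg. To erase the benefit, toxicity would have to rival an infection that kills most larvae in five days. That is unlikely at these doses, and amphotericin's limiting mammalian problem, kidney injury, does not translate directly to larvae. Glucose is also the appropriate diluent for Fungizone.

Repeated punctures and fluid loading could cost a few health points, especially with luciferin injected too. However, 10 μL is only about 3% of body mass, you are alternating prolegs, and the vehicle groups receive the same handling. This might lower all the curves slightly without changing their order. Uninfected larvae given each regimen would let you measure that contribution.

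I would expect all groups to start near full health. The two infected vehicle groups should then decline together, most clearly from around days 2 to 3, reaching low scores by day 5 as larvae slow, darken and die. The voriconazole curve should essentially overlap its vehicle curve. The Fungizone curve should stay clearly higher, probably with a modest decline, with better survival and lower light output. Light may separate the groups before health scores do. Keep dead larvae in the averages at the minimum score, so that the curves do not reflect only survivors. Your plan is reasonable to order for.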